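Biological functions share parts, so an intervention against one often disables another and inflates the first one's importance.

Clostridioides difficile spores stop germinating when calcium is chelated, apparently proving that they need a calcium signal. Yet they germinate in ordinary buffer with suitable germinants and no added calcium. The chelator probably removes a trace cofactor as well.

Dendritic cells depleted of Sec22b lose a delivery route from the endoplasmic reticulum, and present antigen poorly. They can also lose endosomes bearing the enzyme IRAP, possibly through misrouting. Since IRAP loss alone impairs presentation, the route may be overrated.

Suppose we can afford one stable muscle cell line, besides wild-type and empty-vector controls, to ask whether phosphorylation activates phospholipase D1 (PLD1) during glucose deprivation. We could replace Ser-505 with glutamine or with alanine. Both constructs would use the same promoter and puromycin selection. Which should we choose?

Each option removes more than a phosphate acceptor, and any accompanying damage will be counted as an effect of lost regulation. The substitution acts as the chelator or knockdown, and basal catalysis is the bystander, like the cofactor or endosomes. Losing it would make phosphorylation look essential regardless of the truth.

Choose glutamine. Side-chain resemblance favours alanine, and the parallels cannot settle the choice, but S505A reportedly has no basal lipase activity, whereas S505Q retains it without being phosphorylated. The reason is unknown and the support limited.

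Before committing, transfect transiently and measure resting activity at matched expression. Divide mutant minus vector by wild type minus vector, and accept a value near one. At a site without such precedent, put both substitutions through this test and take forward whichever passes.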